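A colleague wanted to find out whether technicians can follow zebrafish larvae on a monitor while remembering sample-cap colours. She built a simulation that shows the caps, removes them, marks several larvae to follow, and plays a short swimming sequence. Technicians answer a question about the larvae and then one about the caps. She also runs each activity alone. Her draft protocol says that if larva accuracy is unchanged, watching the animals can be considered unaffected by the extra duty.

The single-task baselines are useful, but the proposed conclusion would not follow. The caps have to be retained across the entire swimming sequence, and technicians may concentrate on the larvae at the colours' expense. Steady tracking could therefore conceal a shared resource. Her first question may also disrupt the answer to her second.

She should align the activities. Caps and target rings should appear together for about 1.2 seconds, after which the rings vanish and the caps turn white while the larvae swim. At the end, one ringed larva and the recoloured caps should appear simultaneously. Only then should the program randomly select one question.

She should first set speed and cap number to give each technician about 70% correct, and keep displays identical in the baseline blocks. Roughly 250 answers per task and condition will let her estimate each cost as ln[s/(1−s)] − ln[d/(1−d)], with s and d the single and dual accuracies.

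The approach has been little tested, so she should check individual results. Mutual costs would not show which processing stage is shared.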